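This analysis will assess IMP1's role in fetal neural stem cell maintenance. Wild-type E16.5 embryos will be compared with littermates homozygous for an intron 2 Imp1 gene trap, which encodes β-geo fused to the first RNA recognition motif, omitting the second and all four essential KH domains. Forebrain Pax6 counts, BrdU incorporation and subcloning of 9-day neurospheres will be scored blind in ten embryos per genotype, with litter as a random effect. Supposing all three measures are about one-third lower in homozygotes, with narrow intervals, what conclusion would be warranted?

My first question is whether this allele reports loss of IMP1 or an activity of the fusion protein left behind. To mislead me, that fusion would have to cause much of a one-third deficit by itself, perhaps by sequestering RNAs or interfering with IMP2 and IMP3. Yet the KH domains provide the main RNA binding and support stable complex formation and granule localisation, and all four are missing. A lone RNA recognition motif attached to β-geo has little with which to compete, and β-geo is generally well tolerated in neural tissue. I therefore think a separate activity is unlikely. Normal heterozygotes would add reassurance, but the interpretation does not hinge on them. Any splicing around the trap would leave some normal IMP1 and tend to understate its role.

I also wonder whether a body-wide mutation could lower forebrain counts simply by slowing embryonic growth. That could contribute to the Pax6 and BrdU results. However, subcloning tests the ability to form new spheres after nine days in a common medium, away from placental and systemic influences. A similar deficit there makes general growth delay a poor explanation for the whole pattern and points to a defect carried by the neural cells.

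I would conclude that IMP1 is required for normal maintenance of fetal forebrain neural stem and progenitor cells: its loss reduces the Pax6-positive pool and proliferation at E16.5, and impairs self-renewal in culture, each by about a third. The requirement is partial, since substantial capacity remains. These measures would not establish which target RNAs are responsible, or how much of the deficit reflects premature differentiation, slower cycling or death, but the maintenance conclusion is warranted.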